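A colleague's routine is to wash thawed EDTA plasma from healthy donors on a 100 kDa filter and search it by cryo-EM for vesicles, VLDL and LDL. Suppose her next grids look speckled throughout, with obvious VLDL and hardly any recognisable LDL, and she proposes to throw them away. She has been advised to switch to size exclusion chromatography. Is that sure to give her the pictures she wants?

She can count on it to clear the background for vesicles and VLDL, but it is no fix for LDL, which the column is meant to remove.

Her routine goes wrong at the point of discarding grids. Filter-washed human plasma gives a strongly granular image with visible VLDL and poorly defined LDL. The support for this is a small amount of visual evidence, yet that appearance alone is no reason to condemn a grid. Retained proteins probably mask the LDL, although crowded small lipoproteins or losses to the filter or carbon are also possible. The column's benefit does not depend on which is right.

She should spin the blood twice at 2500 × g for 15 minutes at 20°C and filter the plasma at 800 nm. She then runs 0.5 mL through a 35 nm qEVoriginal Gen 2 column in DPBS, collecting four 0.4 mL fractions after the first 2.9 mL.

My recommendation is to keep the speckled grids for detecting VLDL, image fraction two for vesicles and VLDL, and take no LDL counts from it.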